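An assay underreports any input that its own ingredients already provide. In bacterial iron-uptake tests, the protein digest added for nutrition can also ferry iron into cells, by way of a compound not yet identified. Cultures given no iron carrier grow anyway, and a useful carrier seems to offer little.

In glioblastoma cultures, platelet lysate is included to support growth, but can also turn on interferon signalling. Wells labelled untreated are then already stimulated, and responses to test compounds probably look smaller. In each case, something included for one purpose quietly raises the zero.

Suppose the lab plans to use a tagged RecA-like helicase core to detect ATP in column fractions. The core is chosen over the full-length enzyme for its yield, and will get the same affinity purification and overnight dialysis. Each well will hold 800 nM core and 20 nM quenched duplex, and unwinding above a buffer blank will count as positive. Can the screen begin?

The detector is a protein that binds the substance being sought, and comes from cells full of it. It could raise the zero just as the digest and lysate do, so fractions containing ATP would score as negative. Supplements can be replaced, but this enzyme has to be cleaned.

A truncated core can apparently retain enough nucleotide through this preparation to unwind DNA unaided, even if the full-length enzyme is strictly ATP-dependent. Qualify each batch before screening.

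1. Measure A260/A280 for core and full-length protein against dialysis buffer. Values near 1 suggest nucleotide or nucleic acid.
2. Dialyze a high-reading batch against fresh buffer until it holds near 0.6. If it stays high, test for nucleic acid.
3. Assay it with and without ATP. If the blank remains active after depletion, look for nucleases or passive melting.
4. Release the batch when the blank is quiet and ATP standards give clear unwinding.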